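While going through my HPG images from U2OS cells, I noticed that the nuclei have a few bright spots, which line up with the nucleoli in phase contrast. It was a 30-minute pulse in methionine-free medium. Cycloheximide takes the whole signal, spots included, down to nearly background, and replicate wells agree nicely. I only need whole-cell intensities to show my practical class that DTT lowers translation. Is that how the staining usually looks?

Yes, that's how HPG staining usually looks, with diffuse signal in the cytoplasm and nucleus and brighter nucleoli. Newly made ribosomal proteins move into nucleoli within minutes for ribosome assembly, so a 30-minute pulse lights them up. Your cycloheximide control confirms that the signal reflects protein synthesis, so leave the spots in your whole-cell measurements.

For the class, I'd do the following.

1. Compare untreated, DTT and cycloheximide wells, with a no-HPG well for background. Fresh DTT at 1 to 2 mM for about 30 minutes before labeling usually gives a clear drop. Keep it in during the pulse, because translation recovers after washout.

2. Set the exposure on the untreated cells so that the nucleoli aren't saturated, and use it for every well.

3. Have the students measure background-subtracted mean intensity in about 50 cells per condition and express it as a percentage of untreated. Draw the outlines on the phase image or a counterstain, so that dim cells aren't missed.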